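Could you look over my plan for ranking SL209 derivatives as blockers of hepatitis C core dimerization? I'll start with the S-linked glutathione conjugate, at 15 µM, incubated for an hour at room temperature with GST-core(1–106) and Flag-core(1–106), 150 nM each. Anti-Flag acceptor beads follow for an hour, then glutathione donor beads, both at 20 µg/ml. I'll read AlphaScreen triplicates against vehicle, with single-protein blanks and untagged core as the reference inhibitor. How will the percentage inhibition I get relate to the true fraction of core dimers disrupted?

Let's draw the chain that makes light: donor bead, its glutathione, GST-core, Flag-core, then the anti-Flag acceptor. Breaking any link lowers the signal, and only one link is the core dimer.

Now we look at the compound. It carries S-linked glutathione, and GST's active site holds glutathione beside a pocket for hydrophobic substituents. Such conjugates are classic GST ligands, often binding in the low micromolar range or tighter. We have 15 µM, a hundredfold excess over GST-core, with a two-hour head start on the donor beads. As a rough illustration, a dissociation constant of 5 µM would leave 75% of the sites occupied before the beads arrive. Multivalent bead binding may win some back, but substantial signal loss is likely with every dimer intact.

Would our controls notice? Single-protein blanks are dark either way, and untagged core inhibits by the intended route, so all would look fine. We have no comparable reason to suspect binding to Flag or its antibody.

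So the percentage inhibition will probably overstate dimer disruption, possibly by nearly the whole effect, and could wrongly put this conjugate at the top of the ranking. We cannot convert it into a fraction of dimers disrupted. We should titrate the compound against a GST-Flag fusion lacking core, using the same beads and a matched signal, since any loss there is interference. For the ranking itself, we should switch to anti-GST donor beads or an antibody-captured ELISA, and confirm that the conjugate leaves the fusion control unaffected in that format.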